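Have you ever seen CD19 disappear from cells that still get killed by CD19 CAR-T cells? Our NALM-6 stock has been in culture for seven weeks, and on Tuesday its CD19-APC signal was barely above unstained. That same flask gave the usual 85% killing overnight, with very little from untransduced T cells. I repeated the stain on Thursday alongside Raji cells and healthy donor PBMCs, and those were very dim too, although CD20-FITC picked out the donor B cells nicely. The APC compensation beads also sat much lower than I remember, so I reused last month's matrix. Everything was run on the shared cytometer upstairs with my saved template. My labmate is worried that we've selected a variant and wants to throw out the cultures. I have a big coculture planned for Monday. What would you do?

Keep the cultures. Dim Raji, donor B cells and beads point to the APC channel or antibody, and normal killing says CD19 is still there.

I'd suspect the red laser, its delay or your template's voltage first, then a degraded antibody. Before Monday, run the cytometer's QC beads, then compare capture beads stained with your CD19-APC and a trusted APC antibody.

If QC fails, call the core and switch instruments. If it passes but both antibodies are dim, rebuild your template. If only yours is dim, replace the vial. CD19-PE on NALM-6 and Raji makes a good fallback because it bypasses both suspects.

Go ahead with the coculture, with fresh compensation, since last month's matrix won't fit changed signals. Afterward, thaw younger NALM-6 as routine housekeeping.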